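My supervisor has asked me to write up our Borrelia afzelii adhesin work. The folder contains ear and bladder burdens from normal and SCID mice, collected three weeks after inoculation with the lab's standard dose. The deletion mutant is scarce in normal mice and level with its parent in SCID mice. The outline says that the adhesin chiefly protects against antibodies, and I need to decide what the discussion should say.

Every SCID mouse got the same dose, and it was chosen for normal mice. Without adaptive immunity, that many spirochetes might let even a badly attaching mutant draw level. For now, I can write only that we detected no difference at that dose.

I'll request a SCID pilot of both strains at the standard dose and at least tenfold below it. Masking is thinly documented, and saturation is only its likely explanation, so I need to find the informative range for our isolate. If a gap opens where the parent remains consistently and easily detectable, I'll repeat with about ten new animals per group, add a complemented strain, and show all doses.

To size the immune contribution, I need both hosts at matching doses, parent-minus-mutant differences in mean log10 burden, and a strain-by-host interaction test at each dose. I also want day-three inoculation-site samples and later serology from normal mice, to see whether the mutant ever establishes.

Our outline remains plausible if equivalence survives near the parent's infectious threshold and attenuation appears only as adaptive responses develop.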